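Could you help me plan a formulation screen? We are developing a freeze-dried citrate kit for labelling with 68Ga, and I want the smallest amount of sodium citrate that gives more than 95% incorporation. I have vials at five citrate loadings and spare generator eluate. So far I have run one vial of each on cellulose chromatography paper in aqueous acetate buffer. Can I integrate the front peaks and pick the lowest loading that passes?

Rerun the screen on iTLC-SG before choosing. With your paper and buffer, unreacted gallium can travel partly at Rf 0.2 and partly at 0.95, where the product also runs. Poor formulations could therefore pass. If half the free gallium migrated, for instance, 92% incorporation would read as 96%. The real fraction is unknown, so you cannot correct your existing scans.

Make the mobile phase from 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. Spot a few microlitres and develop for 8–10 cm. Expect free gallium around Rf 0.1 and product around 0.9.

Not every laboratory finds the same behaviour, so begin with eluate and product on separate strips. Continue only if the eluate gives one peak near the origin and none in the product region.

For each loading, divide the counts beyond about Rf 0.5 by the whole-strip counts, after background and decay correction, and multiply by 100.

Also develop a second iTLC-SG strip in acid-citrate-dextrose solution A. Its origin percentage tells you how much colloid formed. The first strip already counts that as impurity, so don't deduct it again.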